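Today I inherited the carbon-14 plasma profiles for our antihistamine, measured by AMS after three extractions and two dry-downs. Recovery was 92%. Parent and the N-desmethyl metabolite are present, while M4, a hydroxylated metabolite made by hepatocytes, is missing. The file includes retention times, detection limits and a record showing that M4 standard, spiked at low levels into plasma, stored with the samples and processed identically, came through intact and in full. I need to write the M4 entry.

When would a missing peak mislead me? It would if the metabolite broke down between collection and separation. An N-hydroxymethyl compound, for instance, can turn into the N-desmethyl product during a long workup while the label is fully recovered. If that were possible here, I would want LC-MS on freshly thawed, barely processed plasma before writing anything.

But the spiked M4 went through the same matrix, the same storage and the same extractions and dry-downs, and it came out as M4. That establishes survival of the molecule itself, which the 92% figure could never do. Any M4 present at a measurable level would have reached the column, and I have no reason to think it has swollen the desmethyl peak. Thawing more plasma is unnecessary.

I will read the profile in the ordinary way. The entry will say that M4 was below the detection limit in plasma over the profiled interval, with the limit stated and the stability record cited. The N-desmethyl abundance goes into the table as measured.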